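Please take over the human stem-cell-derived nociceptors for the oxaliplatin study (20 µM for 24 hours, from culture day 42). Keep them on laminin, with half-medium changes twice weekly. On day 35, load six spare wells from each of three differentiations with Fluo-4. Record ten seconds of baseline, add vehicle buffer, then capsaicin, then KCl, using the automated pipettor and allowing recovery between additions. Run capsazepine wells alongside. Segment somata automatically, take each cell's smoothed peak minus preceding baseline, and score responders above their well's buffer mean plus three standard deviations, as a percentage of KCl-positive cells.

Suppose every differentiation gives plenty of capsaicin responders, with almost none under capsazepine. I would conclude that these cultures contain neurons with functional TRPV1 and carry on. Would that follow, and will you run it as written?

Fluo-4 brightens with any rise in cytosolic calcium, and measured brightness can also change with movement or focus. What matters is whether cultures lacking functional TRPV1 could produce many apparent capsaicin responders that disappear under capsazepine.

Pipetting can excite mechanically sensitive neurons, and the solvent can have effects of its own. However, the vehicle addition uses the same automated pipettor and sets each well's threshold. Taking a peak minus a short baseline also favours positive values, especially in spontaneously active cells, but smoothing reduces noise and the buffer response undergoes the same calculation. Because capsaicin always comes second, drift or a second mechanical disturbance could escape that comparison. The capsazepine wells share that order and scoring, so such artefacts should produce responders there too, and almost none appear.

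Capsazepine is not perfectly selective and can inhibit voltage-gated calcium channels, so general suppression deserves consideration. Yet responders are counted among cells that still answer KCl, which shows that those cells can generate a detectable calcium signal. Activation by capsaicin together with block by its antagonist is much more simply explained by TRPV1. Non-neuronal cells might contribute some fluorescence, but soma segmentation and the KCl requirement make them an unlikely source of plentiful responses across three differentiations.

Lingering calcium after capsaicin could obscure some KCl responses, and a few large buffer responses could raise the threshold. Recovery between additions limits the former, and both would mainly alter the percentage without inventing a responsive population. The conclusion claims only that such neurons are present. It does not assert purity, full maturity or any effect of oxaliplatin. Testing spare wells on day 35 also keeps dye and capsaicin away from the cells to be treated on day 42.

The work should be run as written. With the stated outcome, the risk of a false positive is low, and it would follow with high confidence that these cultures contain neurons with functional TRPV1.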